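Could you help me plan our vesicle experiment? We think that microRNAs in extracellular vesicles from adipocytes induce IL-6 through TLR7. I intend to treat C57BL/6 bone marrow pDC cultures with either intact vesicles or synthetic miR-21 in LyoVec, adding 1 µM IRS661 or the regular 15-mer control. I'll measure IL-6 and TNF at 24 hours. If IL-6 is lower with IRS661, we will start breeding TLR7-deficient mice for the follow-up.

Sort out the control before you base a breeding decision on it. In your type of culture, 1 µM of the 15-mer triggers plenty of IL-6 and some IFN-α with nothing else added. You could see less IL-6 with IRS661 even if your microRNAs never engage TLR7. Nobody has pinned down why it stimulates, but it does so from different suppliers and when certified endotoxin-free, so don't rely on buying a cleaner batch.

First, order a scrambled IRS661 with a fully phosphorothioated backbone, to use at the same 1 µM as the inhibitor.

Second, cross vehicle, the 15-mer and the scramble with four conditions: vesicle buffer, vesicles, LyoVec alone and miR-21 in LyoVec. Keep the LyoVec-only wells, because the 15-mer induces IFN-α in that setting too.

Third, collect supernatants at 24 hours and measure IFN-α as well as IL-6 and TNF. You want the scramble to sit neither above nor below vehicle for every cytokine in all four conditions.

Fourth, act on any mismatch. Stimulation means you need a different oligo. With inhibition, you can either switch or recheck with the scramble and IRS661 both at a lower concentration. If you switch, screen two new scrambles on this layout, leaving out CpGs, guanine runs and the 5′ inhibitory motif. Those are rules of thumb that may still give you an active oligo.

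Can you count on the scramble being inert? You can't. At 1 µM, it doesn't disturb IL-6 or IFN-α in 129S7 pDC cultures responding to virus, but your strain, your stimuli and agonist-free wells all lie outside what is known about it.

Do this plate first, and start breeding only if IRS661 brings vesicle-induced IL-6 below both vehicle and a control that matches vehicle.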